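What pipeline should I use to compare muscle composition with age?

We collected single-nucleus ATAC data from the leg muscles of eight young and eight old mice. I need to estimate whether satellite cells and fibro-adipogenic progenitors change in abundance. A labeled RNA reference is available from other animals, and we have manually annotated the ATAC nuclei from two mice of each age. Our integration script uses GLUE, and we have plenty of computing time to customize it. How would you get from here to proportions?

Your proportions depend on the transferred labels, and a small leak from abundant myonuclei could swamp the satellite cell count. The customization to be wary of is training GLUE to predict the reference labels while it integrates. Although that sounds like free information, it generally does not improve RNA-to-ATAC transfer. For GLUE, the likely outcome is more mistakes, even among types both datasets contain.

Here is the order I would work in.

1. Keep the gene and peak counts, build the peak–gene graph, and train GLUE with no cell-type loss.

2. Fit a nearest-neighbor classifier with k = 30 to the embedded RNA cells and apply it to the ATAC nuclei. These are your working labels.

3. Split the manually annotated mice into a tuning pair and a test pair, each with one young and one old animal.

4. If you want to try supervision, minimize GLUE loss + λ × RNA cross-entropy for several weights, including zero. Reuse the same list of seeds and the classifier settings from step 2.

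5. For each shared type, calculate the fraction of manually annotated ATAC nuclei recovered correctly, then average those fractions. This balanced accuracy stops myonuclei from dominating the score. The appearance of the RNA clusters should play no part.

6. Choose λ with the tuning pair. Adopt it only if it beats zero on the test pair by more than the scatter among seeds. Evidence on carefully tuned weights is thin, so this is how to find out whether yours is an exception.

7. Inspect the errors at each age, since unequal mislabeling can mimic an abundance change. Check also for ATAC populations missing from the reference, which the vote will force into known types.

8. Label all sixteen mice with the chosen model, divide each type's count by that mouse's total nuclei, and compare ages with the mouse as the replicate.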